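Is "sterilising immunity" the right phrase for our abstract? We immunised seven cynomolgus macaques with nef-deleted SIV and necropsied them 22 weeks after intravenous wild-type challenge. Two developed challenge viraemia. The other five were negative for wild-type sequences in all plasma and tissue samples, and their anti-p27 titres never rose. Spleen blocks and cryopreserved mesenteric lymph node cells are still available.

Those results also fit an infection that was quickly contained, which PCR and antibody titres can both miss. Use Nef as your marker. Measure node T cell cytokine responses to Nef peptides your vaccine cannot encode, and stain spleen with an antibody recognising only wild-type Nef. If either is reproducibly positive in any of the five, list that animal as "probable controlled or cleared infection", apart from both the viraemic pair and the fully negative animals. Validation is limited, so include unchallenged vaccinees as controls. For animals negative throughout, write "no evidence of infection".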